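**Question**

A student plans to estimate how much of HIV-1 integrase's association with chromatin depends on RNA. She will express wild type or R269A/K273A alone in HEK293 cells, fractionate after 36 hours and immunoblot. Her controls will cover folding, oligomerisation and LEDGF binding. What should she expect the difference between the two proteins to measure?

**Model answer**

One altered protein is standing in for the absence of one activity. Because binding sites often overlap, such an alteration can remove several contacts, whose combined effect is then charged to the intended one. A domain swap aimed at cleavage of the fly receptor Robo3, for example, removes binding to a partner that raises its surface level. Poor signalling could then be misread as a need for cleavage.

In integrase, the C-terminal residues that hold RNA also hold INI1/SMARCB1, a chromatin-remodelling subunit present in these cells. R269A/K273A impairs both interactions about equally, as does K264A/K266A in the isolated domain. Her difference will therefore measure the contribution of the whole surface. Whether INI1 helps retain integrase in this assay is unknown, but if it does, she will overestimate RNA's share.

None of her controls can expose the overlap. She should compare binding to TAR RNA and INI1 residues 183–304 at about 100 mM NaCl, using subsaturating C-terminal domains, with W235F as a control that retains both. She should then check full-length integrase by co-immunoprecipitation with INI1. Given the expected double loss, she cannot assign a change in chromatin association to RNA alone.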